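A protein that stays in the watery layer of a detergent extraction is easily written off as having no lipid anchor. If it has aggregated, however, the anchor is probably just buried. Unfold the protein first and nearly all of it joins the detergent.

Electron microscopists can be similarly misled. Seeing antibody fragments only on isolated HIV envelope subunits, they may decide that binding breaks the assembly apart. More probably, the closed assembly hides the site. In each case, the arrangement of the material decides what gets detected.

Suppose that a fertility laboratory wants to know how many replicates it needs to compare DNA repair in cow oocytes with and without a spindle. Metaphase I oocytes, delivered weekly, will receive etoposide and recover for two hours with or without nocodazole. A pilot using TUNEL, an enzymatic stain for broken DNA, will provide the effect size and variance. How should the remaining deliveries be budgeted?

The calculation will inherit a measurement that depends on access, from groups that may be built differently by the time they are stained. Concealment pushes every replicate the same way, so repetition cannot average it out. DNA ends here resemble the anchor and the antibody site, while a rearranged chromosome could act like the aggregate or closed assembly. The laboratory might size its whole project to confirm a benefit that doesn't exist.

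In mouse oocytes, damaged chromosome pairs recovering without microtubules become disorganised, and TUNEL can drop below that of repairing controls while damage persists. Hindered labelling is the probable explanation. Cattle may or may not behave alike, and drug-only or freshly damaged samples cannot settle it.

Spend the first deliveries on undamaged, freshly damaged and recovered oocytes, with and without nocodazole. Score chromosome structure, and divide each group between TUNEL and comet assays, which measure DNA migration after lysis. If structure differs or the assays disagree, calculate the replicates from the comet results.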